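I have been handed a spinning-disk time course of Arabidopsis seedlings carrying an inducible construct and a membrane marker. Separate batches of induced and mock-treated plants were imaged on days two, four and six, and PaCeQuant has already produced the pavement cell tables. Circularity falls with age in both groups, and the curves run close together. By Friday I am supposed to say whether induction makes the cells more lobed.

I should hand-trace a sample that the software had no part in choosing before I interpret those curves. Automated segmentation can drop large, deeply lobed cells. If induction produces more of them, the remaining cells will resemble the mock group. The loss could also grow with age, so neither shared settings nor a fixed correction protects me.

I will have the files coded, run a diagonal across each field and trace every complete, focused cell it touches in ImageJ. For each, I need area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). Then I will overlay PaCeQuant's outlines and label my cells as found, split or missed. My line favors big cells too, so the telling comparison is between found and lost cells within my sample.

For each day, I will estimate induced minus mock both ways, with plants as replicates. If losses depend on shape or the estimates conflict, I will report the tracings. I don't know how large this bias is on our microscope, and induction may really do nothing.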